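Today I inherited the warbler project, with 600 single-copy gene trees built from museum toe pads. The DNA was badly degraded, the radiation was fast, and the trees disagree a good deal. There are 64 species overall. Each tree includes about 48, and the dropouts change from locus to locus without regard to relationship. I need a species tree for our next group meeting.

Checking coverage per gene comes first, and 1 − 48/64 gives me 25% missing, scattered across lineages. Near 80%, weighting could lose its edge, and I would run Asteroid and unweighted ASTER beside ASTRAL-III. Loci confined to particular clades would send me to support-weighted ASTRID. Despite the old skins, neither describes these birds, so hybrid weighted ASTRAL remains my choice. I will retain weak branches, calculate aBayes supports, transform them with (3s − 1)/2, and let the program discount the unreliable quartets as usual.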